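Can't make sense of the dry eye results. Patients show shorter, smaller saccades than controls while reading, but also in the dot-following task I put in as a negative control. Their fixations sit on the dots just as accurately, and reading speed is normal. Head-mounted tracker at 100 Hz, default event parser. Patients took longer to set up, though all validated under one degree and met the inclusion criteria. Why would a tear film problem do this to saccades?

Most likely the tear film is changing the measurement. An irregular film makes the corneal reflection and pupil outline jitter or briefly drop out. A default parser labels jitter as tiny saccades, and gaps can clip, split or remove real ones, pulling down mean amplitude and duration. The negative control points the same way, since eyes that land on the same dots must cover the same distance. Slow setup fits too, and validation wouldn't catch it, because it tests average accuracy rather than noise or gaps. Even loss well within your inclusion criteria can matter if it clusters around saccades.

The next candidate is blinking and squinting. Partial blinks clip the pupil and create false events, which would cluster around dropouts or dips in pupil size. Real undershooting followed by corrective saccades is possible, but least likely.

The quickest check is to overlay parsed events on raw dot-task traces for five patients and five controls. Extra events during steady fixation mean noise, one movement with two labels means splitting, a saccade ending at a gap suggests clipping, and a clean staircase with pauses of 100 to 200 ms means real undershoot. Then compare RMS noise during fixation, percent invalid samples and amplitude histograms. I'd expect patients to have a surplus below about one degree, along with shorter fixations.

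To fix it, I'd remove blinks with 100 ms margins, apply a three-sample median filter and reparse everyone with a noise-adaptive threshold. Merge fixations less than 0.5° and 75 ms apart, and analyze only the primary saccade after each dot jump. Adaptive thresholds can miss small real saccades in noisier eyes, so use a common minimum amplitude and compare noise-matched subsets too. Duration deserves little weight, as a reading saccade spans only two to four samples at 100 Hz.

For each task, report the group effect with and without each person's percent invalid samples as a continuous covariate, provided the groups overlap in loss. Do this even if dry eye causes the loss, because a clipped saccade is still measurement error. An effect that disappears isn't necessarily false, but can't be separated from tracking quality.

If the dot difference disappears and the reading difference survives, the latter may be real. If the traces are too noisy to rescue, fall back on line reading times, or retest a few patients before and several minutes after artificial tears, using pupil-only tracking if available.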